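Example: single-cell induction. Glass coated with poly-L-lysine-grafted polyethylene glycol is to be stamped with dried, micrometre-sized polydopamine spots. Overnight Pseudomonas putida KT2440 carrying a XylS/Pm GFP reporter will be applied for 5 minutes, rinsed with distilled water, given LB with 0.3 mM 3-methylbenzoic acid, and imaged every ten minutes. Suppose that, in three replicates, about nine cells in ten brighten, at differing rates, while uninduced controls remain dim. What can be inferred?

Your signal requires a cell to stay on its spot, take up 3-methylbenzoate, activate XylS, and then make and mature GFP. Dim uninduced controls show that the rise depends on the inducer, which argues against polydopamine background or maturation of previously made GFP as its source.

Adhesion or the distilled water rinse could injure membranes, but that would have to affect most cells severely to undermine your reading. Dead or badly leaking cells cannot sustain new protein synthesis, so brightening in nine out of ten directly limits such damage. P. putida also generally tolerates a brief water rinse. Injury could account for some of the remaining tenth, as could plasmid loss or slow recovery from stationary phase.

The rinse removes weakly attached cells, and daughters may later leave the spots, so your percentage describes the cells retained and tracked. Growth dilutes GFP, while reporter copy number and recovery from overnight culture affect its production. These can readily contribute to the differing rates, but they cannot explain away the induction.

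You can infer that about 90% of the tracked cells remain metabolically active and inducible after immobilisation, and that the array resolves cell-to-cell differences in their response. The experiment does not identify the cause of those differences or show that the dim cells are dead. Division in the time-lapse images and a final membrane-integrity stain would help classify that minority.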